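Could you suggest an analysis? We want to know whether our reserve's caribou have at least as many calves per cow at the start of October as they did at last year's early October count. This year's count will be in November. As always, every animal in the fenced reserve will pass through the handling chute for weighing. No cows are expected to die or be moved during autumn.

Counts at different points in the season raise the question of whether the same animals are available to be seen. In free-ranging caribou, observed ratios can rise through autumn despite calf deaths, possibly because mothers are slow to join visible groups. That requires some animals to be missed, however, and yours all go through the chute.

With cow numbers steady, your ratio can only hold or fall between October and November. Divide calves by cows and compare directly. If November's figure matches or exceeds last year's, your answer is yes. A lower figure leaves the question open, because these calves will have had longer to die.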